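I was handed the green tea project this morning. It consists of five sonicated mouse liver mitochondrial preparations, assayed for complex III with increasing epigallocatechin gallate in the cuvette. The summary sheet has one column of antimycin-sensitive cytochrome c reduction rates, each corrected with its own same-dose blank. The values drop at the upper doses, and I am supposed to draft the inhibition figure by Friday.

I can't tell from a difference which side moved. This polyphenol is redox-active and could speed up the blocked reaction while leaving the total alone, so same-dose blanks won't protect me.

I need the original slopes. I'll plot total, antimycin-insensitive and subtracted rates together in identical units, then calculate changes from each preparation's vehicle, with confidence intervals. If the total falls over a stable background, inhibition is supported. If the background climbs under a convincingly steady total, I'll report suspected nonspecific electron transfer and ask for oxygen consumption measurements before claiming anything about catalysis.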